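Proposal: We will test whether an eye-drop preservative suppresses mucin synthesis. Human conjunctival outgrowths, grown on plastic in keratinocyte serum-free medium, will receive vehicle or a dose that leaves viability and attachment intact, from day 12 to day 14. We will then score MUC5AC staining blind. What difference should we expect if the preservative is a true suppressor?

Review: Cell death would be the usual objection, but your dose excludes it. My concern is that an accumulated product is being used to report its own synthesis, when its level also depends on removal. Labelled walls of bacteria inside host cells, for example, can keep a constant signal during rapid renewal, because incorporation offsets loss. Your stain could stay constant with almost no input, so expect little difference, and a risk of wrongly clearing the preservative.

By day 14, even untreated outgrowths lose detectable MUC5AC mRNA and most full-size protein, while staining and some secretion carry on, possibly from leftover stores. There may be nothing to suppress. First compare untreated cultures on days 7 and 14 with fresh donor epithelium, measuring transcript, protein around 500 kDa and above, and cellular and released mucin. Begin dosing only in conditions that sustain all four.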